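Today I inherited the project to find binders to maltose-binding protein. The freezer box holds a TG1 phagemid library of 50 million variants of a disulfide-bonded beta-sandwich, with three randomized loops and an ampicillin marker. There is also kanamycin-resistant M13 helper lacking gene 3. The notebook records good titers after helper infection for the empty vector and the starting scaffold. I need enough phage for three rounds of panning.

Neither control contains the variants that might hurt the cells, so my library could still come out logs lower. Reinfection through F pili might spread such variants, though that is only a hypothesis. I will superinfect a little library alongside the scaffold and keep that procedure if both yield well.

Otherwise I need two hosts. TG1 will handle cloning, titering and recovery, while F-negative DH5alpha makes the particles. Without pili, DH5alpha must receive the helper as DNA before I make it electrocompetent. I will purify the pool from TG1 grown without helper and electroporate it into that strain. This transfer is my bottleneck, since keeping about 95% of an even pool takes 150 million transformants.

The recovered cells will grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin. I want at least 10^10 ampicillin-resistant units per mL, with kanamycin-resistant units over 1,000-fold lower. Sequencing before and after packaging will reveal lost diversity. Each round's output must then go through TG1, plasmid purification and electroporation again.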